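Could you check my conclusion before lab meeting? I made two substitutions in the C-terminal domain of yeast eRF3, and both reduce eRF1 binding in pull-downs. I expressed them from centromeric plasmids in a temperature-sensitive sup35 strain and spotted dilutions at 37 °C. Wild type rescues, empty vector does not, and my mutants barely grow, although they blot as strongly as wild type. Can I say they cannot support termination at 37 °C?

Not yet. Heat-inactivated eRF3 may linger on eRF1, excluding your weak binders while wild type displaces it. Equal expression cannot rule that out.

Put chromosomal SUP35 under a doxycycline-repressible promoter, confirm depletion with a blot distinguishing host from plasmid protein, and respot the same constructs at 37 °C. Recovery suggests competition, whereas a remaining defect belongs to the mutant. With self-assembling proteins, retest good rescuers too, because resident subunits can conceal defects. Experience varies between labs, so let your own comparison decide. Meanwhile, report only poor complementation in this background.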